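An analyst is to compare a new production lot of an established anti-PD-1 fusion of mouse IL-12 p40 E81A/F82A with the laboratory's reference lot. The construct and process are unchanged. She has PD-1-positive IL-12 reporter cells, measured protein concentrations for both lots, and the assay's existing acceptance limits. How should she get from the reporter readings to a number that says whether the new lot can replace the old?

Start with what produces the signal. The antibody holds the fusion on PD-1, the weakened cytokine engages its receptor on that cell, and reporter output rises with concentration. Potency therefore reflects anchoring and signaling together.

Potency alone can mislead when someone is choosing a mutant for targeting. On PD-1-positive reporters, anti-PD-1 strongly rescues the p40 mutant that binds cells poorly, but does essentially nothing for a weakened p35 mutant that still binds them. Such a choice calls for intact-cell binding and matched untargeted fusions. Here the construct is fixed, and the question is whether two lots have the same activity. Ordinary relative potency answers it, as follows.

1. Describe the response at concentration c with a four-parameter curve: response = bottom + (top − bottom) / [1 + (EC50/c)^h], where h is the slope parameter.

2. If the new lot behaves as a more or less concentrated version of the reference, a concentration c of it acts like a concentration R × c of the reference. R is its relative potency.

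3. Substituting R × c leaves the top, bottom and slope unchanged and divides the EC50 by R. Hence R = EC50 of the reference / EC50 of the new lot. A value below one means that the new lot is weaker.

4. To estimate R, run replicate dilution series of both lots on the same plates, with the same cell preparation, covering both plateaus.

5. Fit the curves separately and apply the assay's existing suitability and parallelism criteria, since the derivation assumes a shared shape.

6. If they pass, refit with a common top, bottom and slope, and calculate R with its confidence interval.

Nothing in this calculation requires a mutant binding screen or an irrelevant-antibody fusion. The analyst should report relative potency and accept the lot if it meets the existing limits.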